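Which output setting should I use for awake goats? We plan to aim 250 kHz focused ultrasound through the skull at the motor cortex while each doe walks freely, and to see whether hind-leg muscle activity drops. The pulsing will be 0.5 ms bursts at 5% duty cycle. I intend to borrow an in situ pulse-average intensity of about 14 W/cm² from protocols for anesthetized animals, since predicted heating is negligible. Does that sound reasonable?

Best answer: Choose it goat by goat. At that intensity and duty cycle, most awake ewes shake their heads or move suddenly, even with negligible heating. Whether goats match them is unproven, so start from the sheep procedure. Before recording, sonicate each doe for about ten seconds and watch her. If she reacts, turn the intensity down and repeat until she stays undisturbed. Ewes mostly end near 5 W/cm² in situ, where motor suppression is still detectable. Use that number for planning, and run each goat at the level her own test supports.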